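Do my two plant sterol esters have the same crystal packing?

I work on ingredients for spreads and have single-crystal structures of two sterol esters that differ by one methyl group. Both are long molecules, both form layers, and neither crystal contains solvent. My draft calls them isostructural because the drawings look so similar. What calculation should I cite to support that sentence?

Use both XPac and a Mercury overlay of 20 to 30 molecules, and keep your sentence only if neither leaves any molecule unmatched.

In XPac, select equivalent atoms of the sterol core and begin with the default tolerances. If it finds a 3-D construct, meaning a shared arrangement repeating in three directions, look at which molecules belong to it. It may contain only every second one, even without solvent. The dissimilarity index will not warn you, since it scores only what matched.

In Mercury's Crystal Packing Similarity, allow molecular differences and start at 20% and 20° for distances and angles. For esters this long, choose 30 molecules if your computer copes. The usual 15 can fit inside one double layer and agree perfectly although the next double layer sits differently. Rotate the overlay to confirm that it reaches further, and enlarge it otherwise.

How often these false matches occur is not established, so your draft may be right. If both checks pass, cite the index, matched count, root-mean-square deviation, atoms and tolerances.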